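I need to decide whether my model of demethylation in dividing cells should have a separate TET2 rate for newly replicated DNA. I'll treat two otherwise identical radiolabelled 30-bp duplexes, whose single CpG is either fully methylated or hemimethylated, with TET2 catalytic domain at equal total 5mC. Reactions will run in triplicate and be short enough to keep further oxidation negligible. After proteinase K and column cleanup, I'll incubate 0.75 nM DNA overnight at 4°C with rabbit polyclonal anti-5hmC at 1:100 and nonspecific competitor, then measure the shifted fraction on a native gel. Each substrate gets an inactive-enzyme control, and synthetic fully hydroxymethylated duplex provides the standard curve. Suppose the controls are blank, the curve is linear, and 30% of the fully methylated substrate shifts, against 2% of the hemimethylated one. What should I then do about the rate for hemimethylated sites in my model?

Thirty against two looks like a fifteenfold preference, but the gel counts duplexes, and a fully methylated duplex has two chances to acquire 5hmC. If oxidation is independent and one mark is enough to shift it, 30% corresponds to about 16% conversion per cytosine. That still leaves roughly an eightfold difference.

The blank controls exclude antibody binding to unreacted 5mC. Proteinase K and cleanup remove TET2 as a source of shifts, and the short reactions exclude losing signal to further oxidation.

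But have I shown that one mark is enough? My standard has 5hmC on both strands, whereas the hemimethylated substrate can only ever acquire one. A linear curve tells me that the shift tracks the amount of doubly modified DNA. It says nothing about recovery of singly modified DNA. Two marks could give stronger binding through rebinding, bridging between antibodies or recognition of the symmetric site. They may be too close for both arms of one IgG to engage, so I can't assume that mechanism. Still, a weak complex could dissociate during electrophoresis, however long I incubated it beforehand.

Could this explain the whole gap? If only double marks shift efficiently, 30% implies about 55% conversion per cytosine under independent oxidation, or less if TET2 tends to oxidise both strands in one encounter. The hemimethylated substrate could be equally converted and barely show. Such high conversion sits somewhat awkwardly with negligible further oxidation, but 5hmC is the slower substrate, so I can't exclude it. Equal rates and a strong preference both remain compatible with this gel, and triplicates won't separate them.

I'm confident that this measurement can't yet justify a second parameter, though unsure whether the true rates match. I'll keep one provisional rate per 5mC and make standard curves with synthetic duplexes carrying a single 5hmC opposite either C or 5mC. If both shift as efficiently as my present standard, I'll add a slower hemimethylated rate. If they shift poorly, I'll measure conversion by nucleoside mass spectrometry before changing the model.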